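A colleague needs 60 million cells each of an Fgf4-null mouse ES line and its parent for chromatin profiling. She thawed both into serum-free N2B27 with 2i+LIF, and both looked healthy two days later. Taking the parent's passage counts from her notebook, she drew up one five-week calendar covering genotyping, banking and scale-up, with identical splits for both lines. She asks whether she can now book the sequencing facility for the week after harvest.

The booking should wait, because the calendar assumes that the mutant will keep pace with its parent. Fgf4-null cells can proliferate far more slowly over prolonged culture in serum-free 2i+LIF, even though the medium already inhibits MEK downstream of FGF4. Two healthy days cannot exclude this.

She should move the mutant now onto fibronectin in 2i+LIF with 10% fetal bovine serum, keeping 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. The serum must come out at least one day before harvest, since its signals could obscure differences between the lines. A parental culture with the same serum history would make the closest control.

Serum may not restore the full parental rate, so the date should come from the mutant's own counts. With F equal to cells harvested divided by cells seeded, she needs to seed at least 60 million/F^k cells when k passages remain.

The slowdown is a practical observation from one laboratory, and its onset is uncertain. She should count at every passage and book once the projection holds steady.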